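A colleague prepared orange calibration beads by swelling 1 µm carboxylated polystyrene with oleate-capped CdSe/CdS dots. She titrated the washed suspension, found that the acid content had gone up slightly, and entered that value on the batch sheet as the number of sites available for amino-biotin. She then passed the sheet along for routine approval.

The entry needs replacing. These dots lodge at the surface, where usable carboxyls can drop to roughly a third even as titratable acid increases. The starting beads' capacity would mislead too, and the size of the loss is uncertain for any new system. She should attach excess N-APPA to the orange beads through EDC/sulfo-NHS, rinse well, and liberate 2-thiopyridone with TCEP. After pelleting, the supernatant's blank-corrected absorbance at 343 nm in a 1 cm cell, divided by 8,000, gives molarity. Multiplying by liters recovered and dividing by bead mass gives the figure to record.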